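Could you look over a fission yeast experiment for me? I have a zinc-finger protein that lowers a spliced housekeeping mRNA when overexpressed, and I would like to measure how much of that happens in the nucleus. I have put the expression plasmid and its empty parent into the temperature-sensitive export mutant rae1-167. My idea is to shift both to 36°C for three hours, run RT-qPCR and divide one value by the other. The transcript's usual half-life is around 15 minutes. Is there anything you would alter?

I would alter the strain first, and then the timing. Retained mRNA can be destroyed by the nuclear exosome, so your empty-vector cells may lose the transcript too. Even a strong repressor would then appear to do little.

1. Cross an rrp6 deletion into rae1-167 to remove a nuclear exosome nuclease, and check that the double mutant grows adequately. Put both plasmids into it, each single mutant and wild type.

2. Grow the cultures selectively at 25°C to early log phase. Collect a baseline sample, then move half of each to 36°C.

3. Pilot the empty vector at 15, 30, 60 and 120 minutes. The fraction of old cytoplasmic mRNA left is roughly 2^(−t/h), for time t and half-life h, so yours would be about 6% after an hour. Choose the earliest point when that pool has largely cleared and the spliced signal could still show a severalfold drop. Three hours risks losing the signal through prolonged heat, even without Rrp6.

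4. Confirm by in situ hybridisation that the double mutant retains RNA in its nuclei.

5. Quantify spliced and unspliced RNA separately against a stable reference, such as signal recognition particle RNA, within the quantitative range of your PCR. Both forms decay, so their ratio alone does not measure splicing.

6. Calculate 1 − S(protein)/S(empty vector), where S is normalised spliced RNA from the same strain, temperature and time. Compare this with the baseline value, since your protein was already acting before the shift.

The support for this is qualitative, comes from one budding yeast transcript, and is not consistent across labs. Check that deleting rrp6 raises your blocked control and that your protein brings it down again. If the control remains barely detectable, another nuclease may dominate and a negative result tells you nothing. If it stays plentiful in rae1-167 alone, you can skip the deletion.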